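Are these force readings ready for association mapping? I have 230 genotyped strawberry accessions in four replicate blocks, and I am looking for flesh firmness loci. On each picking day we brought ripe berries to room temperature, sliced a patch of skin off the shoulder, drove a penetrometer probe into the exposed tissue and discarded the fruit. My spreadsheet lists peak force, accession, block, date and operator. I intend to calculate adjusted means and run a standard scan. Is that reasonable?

Yes, go ahead. Instrument readings deserve suspicion when they come from gently compressing an intact strawberry. That measurement can capture much less genetic signal than trained assessors' separate nine-point scores for skin and flesh, possibly because it blends both tissues with size and turgor. In that setting, you would keep the hand scores as primary traits until the instrument matched their heritability and predictive ability.

You removed the skin and pushed the probe into the flesh itself. Your measurement already isolates the tissue you care about, and destructive penetrometers can detect firmness loci. There is no reason to repeat the harvest with a scoring panel.

1. Check the spreadsheet for entry errors and failed punctures, and confirm that probe size, speed and depth stayed constant.

2. Fit peak force = accession + picking date + operator + block + error, with accession fixed and the other factors random. Berries from one plot are subsamples, so include a random plot term if you analyze them individually.

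3. Test date, operator and block with likelihood ratio tests. Date may absorb the block effect if you picked block by block. Inspect the residuals, then extract the adjusted accession means.

4. Refit on plot values with accession random to estimate H² = Vg/(Vg + Ve/r). Here Vg is genotypic variance, Ve is residual variance and r is four for complete replication. This tells you how much of the variation among means is genetic.

5. Run your scan on the adjusted means, weighted by replication. Account for kinship and population structure, and correct for multiple testing.

6. Check linkage disequilibrium among significant markers before counting them as separate loci. If many loci contribute and you later want to select plants, favor genomic prediction over single markers.

Report the trait as flesh penetration force. It does not measure skin strength, but your question does not require that.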